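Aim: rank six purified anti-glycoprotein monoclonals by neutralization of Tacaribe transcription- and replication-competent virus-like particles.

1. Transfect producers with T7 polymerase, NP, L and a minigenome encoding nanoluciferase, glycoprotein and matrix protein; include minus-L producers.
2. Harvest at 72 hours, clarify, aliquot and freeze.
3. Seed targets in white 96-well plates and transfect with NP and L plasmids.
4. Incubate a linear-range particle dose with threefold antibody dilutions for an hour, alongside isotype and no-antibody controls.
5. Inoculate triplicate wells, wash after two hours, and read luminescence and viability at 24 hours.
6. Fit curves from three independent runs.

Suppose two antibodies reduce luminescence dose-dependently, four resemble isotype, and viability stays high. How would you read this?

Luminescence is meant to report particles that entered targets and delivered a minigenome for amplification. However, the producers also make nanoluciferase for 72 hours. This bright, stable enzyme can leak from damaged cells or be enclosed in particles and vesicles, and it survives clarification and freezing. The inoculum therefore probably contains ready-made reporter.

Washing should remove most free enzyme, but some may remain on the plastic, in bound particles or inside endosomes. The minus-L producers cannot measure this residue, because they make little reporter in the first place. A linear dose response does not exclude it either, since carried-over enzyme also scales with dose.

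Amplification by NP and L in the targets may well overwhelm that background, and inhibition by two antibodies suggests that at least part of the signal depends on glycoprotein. Any free enzyme left after washing should be similar across wells, so it would add a constant floor. The fitted curves will show that floor, and it does not move their midpoints.

Could the amplification itself hide inhibition by the other four? Abundant NP and L can do that when an inhibitor competes for those proteins, as a defective genome may, or when the signal has reached a plateau. These antibodies act on glycoprotein at entry, before the helpers matter, and extra polymerase cannot rescue a minigenome that never reaches the cytoplasm. The particle dose is also in the linear range, so fewer entry events should give less light. As for the two hits, high viability argues against toxicity, and the isotype controls for general effects of added antibody.

Go ahead as planned. I would conclude that two antibodies neutralize these particles and rank them by IC50 across the three runs. Report the other four as showing no detectable neutralization at the concentrations tested.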